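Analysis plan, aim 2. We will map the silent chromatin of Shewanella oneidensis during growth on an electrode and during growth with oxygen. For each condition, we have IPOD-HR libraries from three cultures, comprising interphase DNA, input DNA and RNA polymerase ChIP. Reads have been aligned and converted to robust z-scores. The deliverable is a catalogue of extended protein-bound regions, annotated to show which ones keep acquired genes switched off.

We will call domains on the scores, then multiply by −1, recompute thresholds and call again, keeping two catalogues. Silencer-bound DNA can be depleted from the interphase, so enrichment alone could miss it. In Vibrio cholerae, AT-rich acquired regions overlapping H-NS binding often score negative, while positive domains are GC-richer and enriched for metabolic genes.

Negative calls must be transcriptionally quiet and depleted against input before polymerase subtraction, which can itself create troughs. Known silenced islands will establish the sign in Shewanella, and assignments will remain provisional pending binding or deletion data.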